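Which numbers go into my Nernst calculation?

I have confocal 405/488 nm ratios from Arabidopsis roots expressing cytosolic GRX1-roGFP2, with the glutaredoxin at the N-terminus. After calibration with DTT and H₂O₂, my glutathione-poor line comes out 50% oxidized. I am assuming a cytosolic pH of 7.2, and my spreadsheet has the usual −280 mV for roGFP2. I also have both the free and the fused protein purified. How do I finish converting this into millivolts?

**Best answer**

Change the −280 mV first. Your fusion's midpoint is about −290 mV, so the spreadsheet will read about 10 mV too oxidizing.

People carry the free sensor's value over because a catalyst cannot move an equilibrium. However, this catalyst is covalently attached, and an added domain can change the stability of the sensor's own disulfide.

At 25 °C, use:

E = E°′ + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7)

OxD is the oxidized fraction. At 0.50 the logarithm vanishes, so you get −290 − 11.8, or about −302 mV. Report the midpoint and pH with it.

The evidence for the shift is limited and its mechanism is unproven, so check it with your proteins. Equilibrate them side by side for 2–3 hours in degassed pH 7.0 buffers containing graded ratios of reduced and oxidized DTT (standard potential −323 mV). Calibrate the endpoints again in vitro and fit each curve separately. Expect the fusion to lie roughly 10 mV more negative, and use your fitted value if it reproduces.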